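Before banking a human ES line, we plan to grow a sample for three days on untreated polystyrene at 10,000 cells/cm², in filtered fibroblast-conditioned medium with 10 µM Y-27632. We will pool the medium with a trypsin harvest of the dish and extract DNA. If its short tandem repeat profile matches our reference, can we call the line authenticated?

You have an additive that affects adhesion in a vessel usually considered nonadhesive. Such a pairing can put cells somewhere unexpected and spoil any measurement that depends on their position or shape. Indeed, yours will probably attach and self-renew separately, with ROCK inhibition weakening their junctions, so collecting only floating material would miss most of them.

But you are pooling everything, and a cell's repeat lengths are the same whether it floats, scatters or joins a colony. The effect cannot change your answer. Extract and profile the DNA as usual, and accept a match as confirming the line's identity.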